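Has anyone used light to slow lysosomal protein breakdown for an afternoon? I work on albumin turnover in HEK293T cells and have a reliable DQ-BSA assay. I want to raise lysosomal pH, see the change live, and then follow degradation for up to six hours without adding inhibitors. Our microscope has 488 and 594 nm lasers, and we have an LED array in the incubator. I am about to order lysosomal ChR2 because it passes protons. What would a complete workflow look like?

Order lysosome-targeted NpHR3.0 and drive it with 594 nm light. This chloride pump raises lysosomal pH without inhibitors. ChR2 does pass protons, but while V-ATPase is active it acidifies lysosomes and increases DQ-BSA breakdown. It alkalinises them only after the pump is blocked. Cation efflux may ease the voltage opposing the pump, although that explanation is unproven.

1. Coexpress mCherry-tagged lysosomal NpHR3.0 and lysosomal pHluorin. Prepare control cells with only the fluorescent tag and reporter.

2. Record a baseline using dim 488 nm light, then continue imaging while stimulating at 594 nm.

3. Calculate F/F0 by dividing background-subtracted fluorescence by its prestimulation value. Expect progressive brightening over one to three minutes.

4. Reduce the laser to the lowest power that gives a clear response while identically illuminated controls stay flat.

5. Settle the direction before measuring degradation. If it is unexpected, repeat with bafilomycin A1 in a separate dish. A reversal points to V-ATPase.

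6. For the long exposure, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which these cells can tolerate for six hours. Check pHluorin at later times too, because how long the shift persists is not established.

7. Compare DQ-BSA degradation with dark and illuminated control cells, making sure your tags do not overlap its signal. Expect less breakdown. Do not substitute a single cathepsin assay, since B and L respond in opposite directions.

8. Add plasma-membrane and nonconducting opsin controls to test whether the effect requires lysosomal location and ion flow.

Those controls cannot separate pH from accompanying changes in voltage and other ions. Calibrate before quoting pH units. The evidence is also limited to one cell line, so recheck the direction if you change cells or impair V-ATPase.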